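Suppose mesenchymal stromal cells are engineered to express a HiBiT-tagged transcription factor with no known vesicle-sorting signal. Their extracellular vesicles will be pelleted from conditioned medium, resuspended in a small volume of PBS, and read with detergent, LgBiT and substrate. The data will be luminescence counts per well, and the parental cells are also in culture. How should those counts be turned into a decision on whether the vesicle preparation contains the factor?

A lytic HiBiT reading includes all the light a sample produces, whether or not the tag is responsible. Write it as T = B + C + H, where B is the buffer reading, C is any contribution from concentrated material, and H comes from the tag.

Subtracting buffer leaves C + H. Concentrated MMLV particles bearing VSV-G do give a C term, roughly 1% of the signal from tagged VSV-G, which unconcentrated medium from untransfected cells fails to reveal. For a scarce protein, that much could be the entire reading. Whether vesicles behave similarly is unsettled, so measure it.

An identically processed untagged preparation reads U = B + C, so T − U estimates H. Make three independent preparations of each kind, ideally with the control cells expressing the untagged factor. Read equal volumes beside buffer, including your working dilution. Do not rescale U by vesicle count, since C is not known to follow it.

If U is near buffer or negligible beside T, proceed. Otherwise, claim detection only when T clearly exceeds the spread of U, and confirm by immunoblot. Failing that margin, report the factor as not detected above untagged background.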